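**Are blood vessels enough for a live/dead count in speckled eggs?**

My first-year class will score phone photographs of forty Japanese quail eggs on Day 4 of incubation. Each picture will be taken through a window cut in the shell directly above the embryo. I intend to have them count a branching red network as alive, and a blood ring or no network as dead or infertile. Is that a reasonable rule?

**Best answer**

Yes. That rule falls short when novices judge candling photographs of intact ibis eggs, where it overlooks the informative air-cell edge. Pigmented shell may hide vessels in those pictures, or the trouble may be that vessels stand out for only part of incubation.

Your pictures look straight through a window at the Day 4 yolk circulation. No shell lies in the way, and a living quail embryo has an obvious network by then, so neither explanation applies. Have the class count branching networks as alive and the rest as dead or infertile.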